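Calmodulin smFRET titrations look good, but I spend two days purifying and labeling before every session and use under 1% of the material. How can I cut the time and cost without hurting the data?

Make one labeled batch, freeze it in single-use aliquots, and thaw one per session. Calmodulin is robust and generally freezes well, so one prep should cover many months.

1. Purify and label at your usual scale. Remove free dye thoroughly and record the labeling efficiency, since every later session inherits this batch's quality.

2. Adjust to roughly 1 to 5 µM in your usual buffer, for example 20 mM HEPES at pH 7.4 with 100 mM KCl, plus 10% glycerol. Avoid storing at picomolar concentrations, where tube walls take much of the protein.

3. Dispense 5 to 10 µL into low-binding tubes, flash freeze in liquid nitrogen, and keep them dark at −80 °C. Just 1 nmol gives 100 aliquots of 10 µL at 1 µM, and each makes 100 mL at 100 pM.

4. Validate by comparing fresh material with a few frozen and thawed aliquots, since freezing damage, if it occurs, can vary between tubes. Peak positions, the fraction at very high FRET, the donor-only fraction and the titration midpoint should agree within your normal scatter.

5. On the day, thaw a tube, spin for 10 minutes at top speed in a cold microfuge, and make an intermediate dilution of about 10 nM. Include 0.005 to 0.01% Tween 20 to limit adsorption, make each final dilution just before measuring, and discard leftovers.

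6. Start each session with EGTA and saturating calcium samples. These endpoints reveal deterioration before you spend hours on a titration.

For calcium titrations, keep calcium and chelator in the storage buffer low and known, and prepare one large set of calcium buffers with carefully matched pH, because EGTA's affinity is strongly pH dependent.

If freezing changes the data, try 50% glycerol at −20 °C, or keep the stock at 4 °C for a week or so and cluster your bookings. Freeze spare unlabeled protein too, so a new dye pair needs only a labeling reaction. Before publishing, repeat the key titration with an independent prep, since aliquots are only technical replicates.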